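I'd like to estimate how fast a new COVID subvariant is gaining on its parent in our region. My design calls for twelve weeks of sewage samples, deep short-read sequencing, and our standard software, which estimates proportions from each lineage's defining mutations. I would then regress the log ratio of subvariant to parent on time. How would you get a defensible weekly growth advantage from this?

Your slope depends on the split between parent and child, so get that right first. Fitting one root barcode per lineage moves abundance between such neighbors even with deep coverage, probably because the genomes being shed differ from their root and share mutations with the neighboring lineage. A common parent can vanish from the output entirely, leaving your log ratio undefined.

Estimate the proportions with WEPP, which has about a fifth of the abundance error on short reads. Give it a complete, lineage-labeled, mutation-annotated tree covering all twelve weeks, and confirm that your subvariant is in it, or it will be missed. WEPP selects individual haplotypes from that tree, fits their proportions, merges away the rare ones and refits with nearby candidates.

Afterward, sum the haplotypes into child and parent shares, keeping the child out of the parent's total. Over the weeks when both are present, fit

ln(child/parent) = a + s × week.

Report s, with its confidence interval, as the weekly growth advantage, using the WEPP shares as your input.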